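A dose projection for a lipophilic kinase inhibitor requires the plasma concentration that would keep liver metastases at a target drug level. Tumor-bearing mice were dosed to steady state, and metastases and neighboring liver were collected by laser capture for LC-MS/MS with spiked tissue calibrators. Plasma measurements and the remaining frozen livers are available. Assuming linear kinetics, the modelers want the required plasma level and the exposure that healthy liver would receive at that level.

Sectioning, capture and extraction leave a tissue-specific fraction f of concentration C, so the reading is M = f × C. Calibrators spiked afterward cannot reveal f. Consequently, raw tumor-to-liver ratios contain f(tumor) / f(liver), which can reverse the ranking.

Homogenates H bypass microdissection and approximate C. Prepare them from trimmed metastases and liver of the same mice, giving f = M / H for each tissue.

Then R = M / (f × Cplasma), the required plasma level is target / R(tumor), and liver receives target × R(liver) / R(tumor). Propagate both factors' uncertainty into these projections.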